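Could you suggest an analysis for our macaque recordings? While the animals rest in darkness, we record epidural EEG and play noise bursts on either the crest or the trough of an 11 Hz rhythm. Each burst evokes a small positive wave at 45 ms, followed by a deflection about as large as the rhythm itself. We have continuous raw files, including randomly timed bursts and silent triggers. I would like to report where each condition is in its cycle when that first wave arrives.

Your electrode records the ongoing rhythm plus the response to the burst. Zero-phase filtering before a Hilbert transform blends roughly 200 ms of past and future, so the large later deflection can pull both conditions toward its own phase. They may be opposite at onset yet look almost aligned at 45 ms, even with accurate triggering.

Use the endpoint-corrected Hilbert transform instead:

1. Cut raw windows ending at onset and at 45 ms, and Fourier transform each.
2. Zero the negative frequencies and double the positive ones.
3. Multiply by the complex response of a causal 8.25 to 13.75 Hz band-pass filter.
4. Invert, and take the last sample's angle.

Judge triggering from the onset angles, and report the 45 ms angles, which should stay nearly opposite. Because the filter lags, they show where the rhythm was heading and cannot prove that it continued undisturbed.

Leakage is a likely explanation rather than a proven one, so test it in your animals. Add the average response to randomly timed bursts to the silent trials and run both analyses. Any zero-phase convergence there requires no reset.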